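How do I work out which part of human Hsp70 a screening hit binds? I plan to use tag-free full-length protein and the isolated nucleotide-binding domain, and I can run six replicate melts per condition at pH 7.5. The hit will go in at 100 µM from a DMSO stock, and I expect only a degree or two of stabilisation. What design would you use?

Think first about what that small effect will be measured against. If the baseline is no treatment, whatever the treatment does generically gets attributed to its special ingredient. Fly researchers meet this when activating neurons with red light: control flies with no neurons targeted can prefer the light too, for unknown reasons, so assuming a zero baseline makes neutral neurons seem attractive.

Your baseline for an added molecule may not be zero either. Full-length Hsp70 probably offers hydrophobic surfaces that hold many things weakly, and removing them could make you announce a pocket that isn't there.

A 1–2°C shift confined to the full-length protein need not mean a binding site, because the detergent CHAPS can produce one. Run both constructs at about 7.5 µM with vehicle, your hit, ADP as a known ligand, and 100 µM CHAPS, all in matched DMSO. Experience across labs is mixed, and detergents sometimes lower the melting temperature, so check direction and size yourself. Then titrate the hit by surface plasmon resonance. Assign the domain only if the constructs agree and the response plateaus at a level plausible for one site.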